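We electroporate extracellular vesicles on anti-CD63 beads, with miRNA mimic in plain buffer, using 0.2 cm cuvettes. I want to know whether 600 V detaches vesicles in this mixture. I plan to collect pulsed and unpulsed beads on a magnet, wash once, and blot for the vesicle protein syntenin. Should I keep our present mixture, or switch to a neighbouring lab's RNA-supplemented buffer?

Best answer: Keep yours, for the following reason. You are exposing a solid to a dilute solute and then analysing the solid. Surfaces pick up such solutes, which misleads whenever the assay counts them. Antibody beads retain enough mimic, even after washing and RNase A, to conceal loading in RT-qPCR. That is why loading measurements call for five minutes with 25 µg/mL poly(A) before the cargo.

Your beads will very likely adsorb mimic too, but a syntenin blot doesn't detect RNA. Any effect that the mimic has on attachment is part of the mixture you are asking about.

Split one batch of vesicle-coated beads equally, add mimic as usual, and pulse half at 600 V, which is 3 kV/cm. Wash both halves identically and compare their syntenin on one unsaturated blot. No blocking step is needed for this question.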